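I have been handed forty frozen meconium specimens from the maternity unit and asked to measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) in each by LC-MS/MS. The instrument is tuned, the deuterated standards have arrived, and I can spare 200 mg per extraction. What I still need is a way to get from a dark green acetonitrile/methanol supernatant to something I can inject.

I need the analytes to leave the cartridge apart from the interferences, and methanolic ammonia would bring everything off together. After loading 100 mg aminopropyl silica, rinsing with methanol and drying, I will collect EtS with 5:95 ammonium hydroxide (25% stock)/acetonitrile. With acetonitrile, EtG and the interferences stay bound. Only then will I wash the interferences away with 1% formic acid in methanol, rinse with methanol, dry, and collect EtG with 3% formic acid in methanol. Each portion is 1 mL. First I should assay every fraction from spiked meconium, since sorbent brands may differ.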